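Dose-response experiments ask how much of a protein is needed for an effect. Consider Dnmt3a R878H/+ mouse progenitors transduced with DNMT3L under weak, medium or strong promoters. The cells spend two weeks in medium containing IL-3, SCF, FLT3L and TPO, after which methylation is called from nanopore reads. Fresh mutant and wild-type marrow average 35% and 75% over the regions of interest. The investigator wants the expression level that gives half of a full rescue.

The bottom of the curve must come from empty-vector cells cultured for the same period. Fresh mutant marrow is an unsuitable zero dose, because cells with residual DNMT3A activity recover some methylation as they expand. This holds even with the dominant-negative allele, and is thought to reflect continued high DNMT3A expression. Dnmt3a-null cells, by contrast, change very little. The gain is in the DNA itself, so any accurate instrument will register it.

Anchoring the curve at 35% would place half rescue at 55%. Yet if culture alone closes half the deficit, cells reach 55% with no added DNMT3L, and the weakest promoter appears sufficient.

Instead, measure the cultured control C, convert each dose to (treated − C)/(75 − C), and find where this equals 0.5. With C at 55%, the target becomes 65%. Replication should be chosen for this narrower range. A control of 45–55% is a reasonable provisional assumption, but support for the rise comes from a single culture system, and a full-duration pilot should replace the assumption.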